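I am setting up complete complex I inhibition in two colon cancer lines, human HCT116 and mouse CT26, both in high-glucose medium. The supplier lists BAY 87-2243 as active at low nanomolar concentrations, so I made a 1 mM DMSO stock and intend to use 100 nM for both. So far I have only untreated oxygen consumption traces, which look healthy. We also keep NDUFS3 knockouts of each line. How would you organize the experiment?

Find a separate dose for each line before committing to 100 nM. A quoted nanomolar potency can fall a hundredfold or more short of full blockade, and CT26 may need far more than HCT116.

1. Prepare a dilution series that brackets 1 µM for HCT116 and reaches at least 20 µM for CT26, keeping DMSO equal. These ranges rest on few cell lines, with species and tumour type entangled, so let your own curves decide.

2. Record basal oxygen consumption. Add the inhibitor, then oligomycin, then FCCP, and finally rotenone with antimycin A. Optimize FCCP for each line beforehand.

3. Calculate residual maximal respiration as (treated FCCP rate − treated rotenone/antimycin rate) / (vehicle FCCP rate − vehicle rotenone/antimycin rate). Pick the lowest dose that brings it near zero. This is the decisive measurement, because basal respiration can vanish and growth can slow while some complex I capacity remains.

4. Remake the stock to suit the answer. Your 1 mM solution would bring 2% DMSO with a 20 µM dose. Staying at 0.1% takes a 20 mM stock, so check that it dissolves.

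5. Grow parental and knockout cells with drug or vehicle for 72 hours, adding pyruvate and uridine so the knockouts can proliferate. For each genotype, percent inhibition is 100 × (1 − treated fold growth / vehicle fold growth). The knockouts have no working complex I, so inhibition there reveals another target. A high dose that spares them passes this test.

6. Permeabilize treated cells and measure ATP synthesis. It should collapse on pyruvate plus malate and persist on succinate.

In your high-glucose medium, with both supplements, expect slower proliferation and little apoptosis. Widespread caspase activation would be a reason to suspect off-target toxicity.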